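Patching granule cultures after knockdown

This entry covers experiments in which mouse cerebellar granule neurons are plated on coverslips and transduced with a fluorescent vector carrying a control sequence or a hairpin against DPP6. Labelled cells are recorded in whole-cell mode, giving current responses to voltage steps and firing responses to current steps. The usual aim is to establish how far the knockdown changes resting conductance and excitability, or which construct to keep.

These neurons are still changing electrically at 8–10 days in vitro and settle at about two weeks, when DPP6 knockdown has a much larger effect on conductance.

1. **Reserve the rig for days 14–18 after plating.** Recording as soon as the reporter is bright understates the effect, and neither age-matched controls nor capacitance normalisation can restore it.
2. **Plan feeding, spare coverslips and additional preparations.** These remove the pressure to start early.
3. **Verify maturity in control cells.** Strong repetitive firing without sodium channel blockers, with resting potential and input resistance level across days, shows that they have settled.
4. **Pilot any new culture protocol near days 10, 14 and 18.** The window rests on limited qualitative evidence, so test control and knockdown cells before fixing it.
5. **Interleave conditions and measure G = ΔI/ΔV near rest.** Alternating keeps daily variation out of the comparison.
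6. **Log capacitance, resting potential and threshold current.** Effective knockdown should depolarise cells and lower threshold current while leaving capacitance unchanged.
7. **Test specificity with hairpin-resistant DPP6.** Recovery argues against an off-target effect.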